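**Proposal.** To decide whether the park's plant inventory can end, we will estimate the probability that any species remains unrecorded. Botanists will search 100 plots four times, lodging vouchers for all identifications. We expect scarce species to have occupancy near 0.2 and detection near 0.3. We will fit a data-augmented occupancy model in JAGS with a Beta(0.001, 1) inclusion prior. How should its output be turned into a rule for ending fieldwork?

**Review.** The vouchers answer the customary criticism about misidentification. My concern is that a decision will rest on the fraction of time a simulation spends in one state. That fraction estimates a probability only if the simulation crosses between states often enough. Where crossing needs many other variables to coincide, the fraction may mostly record where the run began.

The state in question is that richness equals the recorded count. Entering or leaving it requires an inclusion indicator to flip, which is possible only while that plant is assigned to no plot. This probably underlies the slow mixing in exhaustive surveys, though the link is untested. Your design misses a scarce plant with probability about 0.85^100, or roughly one in ten million. A rule demanding converged richness could therefore prolong a finished inventory, while one trusting motionless chains could certify it with unearned confidence.

Write the rule knowing that, with this model and prior, near-complete surveys give the poorest richness R-hats, above 1.5 and up to infinity. Incomplete ones tend to pass that test while giving wide, often inflated totals. I would base the decision on the expected fraction missed. Once the hyperparameters converge, average [1 − ψ(1 − (1 − p)^4)]^100 over the fitted distributions of occupancy ψ and detection p, acknowledging that nearly undetectable plants can't be excluded. Quote a probability of completeness only after comparing richness traces from different initial indicators, and tell the park if they keep sticking.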